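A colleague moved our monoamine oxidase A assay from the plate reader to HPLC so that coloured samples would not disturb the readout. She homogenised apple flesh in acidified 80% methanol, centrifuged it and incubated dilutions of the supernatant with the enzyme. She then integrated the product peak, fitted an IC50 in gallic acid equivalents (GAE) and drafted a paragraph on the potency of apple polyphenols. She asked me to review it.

The IC50 describes the whole extract, and crediting it to polyphenols is premature. Clarified apple extracts retain substantial thaumatin-like protein, and the isolated protein fraction itself inhibits monoamine oxidase A. HPLC cannot help, because inhibition happens before injection.

She should first run extract equivalent to 20–35 mg of flesh on reducing 15% SDS-PAGE, beside sample buffer alone. Coomassie staining should reveal a major band near 33 kDa, although proving its identity takes mass spectrometry.

The essential step is separation before incubation. She can use Superdex 75 in 20 mM Tris-HCl, pH 7.8, with 100 mM NaCl. Protein elutes around 0.6 column volumes, while polyphenols stick, so collection must continue well beyond one volume. Any pool released with NaOH needs prompt neutralisation.

After confirming that the polyphenol pools lack the band and remeasuring their GAE, she should assay them alongside the protein fraction, crude extract and matched blanks. Protein potency belongs in protein units, with the caveat that bound polyphenols might contribute. Alternatively, she can keep her curve and claim only whole-extract activity.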